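Dear colleague,

A lead acetate strip still white on day three seems to say that a Campylobacter culture cannot make hydrogen sulfide. Slow producers, however, blacken it by day five, and anyone who has already discarded them has assigned the wrong biovar.

Pharmacologists can be fooled similarly by inhibitors of the enzyme MTAP. Six days suffice for a quick cancer line, while others need twelve to reveal their sensitivity, possibly because they first make more enzyme. Each time, "not yet" is written down as "never".

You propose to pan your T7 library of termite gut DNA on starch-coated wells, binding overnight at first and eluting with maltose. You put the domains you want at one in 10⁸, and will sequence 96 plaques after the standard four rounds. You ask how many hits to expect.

You too would be judging unfamiliar candidates by a clock set for brisk ones. Your plaques are the early strip reading, and will probably show no hits, persuading you that good domains aren't there.

Carbohydrate binders can manage only about 15-fold enrichment per round, even displayed multivalently and eluted with sugar, probably because of weak binding and slower growth. That leaves each at one in 2,000, with about a 5% chance of being picked. It needs six or more rounds to reach 10%. Please plan eight, save each pool, and check the rate, which is only a rough guide, with a known binder diluted into insertless phage.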